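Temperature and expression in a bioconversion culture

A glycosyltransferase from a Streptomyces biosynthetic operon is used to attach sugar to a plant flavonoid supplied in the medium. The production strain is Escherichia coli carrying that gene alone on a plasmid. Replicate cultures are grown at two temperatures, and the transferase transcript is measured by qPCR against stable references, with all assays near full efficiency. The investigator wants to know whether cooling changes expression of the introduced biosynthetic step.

Each Cq value arises from the RNA covering a single amplicon. That becomes a limitation when the result is extended to a whole operon, whose other genes may respond differently and need their own assays. Here the rest of the operon was left behind during cloning, and the measured gene is the entire subject of the question.

The ordinary analysis therefore applies. Calculate ΔCq as transferase Cq minus mean reference Cq. Warm ΔCq minus cool ΔCq is the log2 fold change on cooling, reported with a confidence interval across independent cultures.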